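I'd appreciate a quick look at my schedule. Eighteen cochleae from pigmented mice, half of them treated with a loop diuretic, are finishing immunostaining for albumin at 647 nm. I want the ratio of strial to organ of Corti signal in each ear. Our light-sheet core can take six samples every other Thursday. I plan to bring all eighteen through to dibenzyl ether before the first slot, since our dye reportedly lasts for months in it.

Those fortnightly slots leave twelve ears waiting about two or four weeks in dibenzyl ether. The dye may last, but after a week or two the stria begins fluorescing nonspecifically, which could pass for albumin accumulation. Random allocation and adjacent background subtraction won't remove this, and 790 nm is affected even more consistently.

Start only six ears on the Monday before each slot, three per group. After trimming and embedding, give them one hour each in 20, 40, 60, 80 and 100% ethanol, and fresh 100% until Tuesday. Follow with three hours in 2:1 dichloromethane to ethanol, two quarter-hour baths of pure dichloromethane, and about a day in dibenzyl ether. Imaging on Thursday keeps you well inside a one-week limit. Use no rocker at any stage, or the organ of Corti may tear.

Refrigerate the uncleared ears at 4 °C in PBS with azide, protected from light. That hold is untested and the limit is approximate, so run controls lacking primary antibody and check whether their strial signal rises with storage.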